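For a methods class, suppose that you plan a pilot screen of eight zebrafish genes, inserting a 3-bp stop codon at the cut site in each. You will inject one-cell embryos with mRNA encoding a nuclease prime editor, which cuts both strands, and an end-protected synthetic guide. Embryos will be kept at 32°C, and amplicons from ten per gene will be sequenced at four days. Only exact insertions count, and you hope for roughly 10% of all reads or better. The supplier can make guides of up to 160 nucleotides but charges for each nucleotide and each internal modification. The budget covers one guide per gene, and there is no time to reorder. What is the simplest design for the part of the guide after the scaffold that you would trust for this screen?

What is the least that could work? I need a primer-binding site and three templating nucleotides. Because the editor cuts both strands, end joining could capture the resulting overhang without any homology, making this the cheapest guide.

Would those insertions be exact? Nothing tells reverse transcriptase to stop after three bases, so it can continue into the scaffold, and end joining can preserve the extra sequence. I could get frequent insertion but few acceptable reads. End protection only limits degradation, and any extra activity at 32°C would not define the stopping point.

Could I block that copying? An abasic spacer between scaffold and template should do so, but I would pay for eight internal modifications and still depend on an unpaired three-base overhang surviving repair.

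Would homology serve me better? A short arm lets the new strand anneal across the break, fixing the junction and leaving any copied scaffold as a flap that can be trimmed. Early zebrafish embryos readily repair breaks through short homologies, which favours this route. A long arm would add cost, opportunities for misfolding and more sequence to copy while competing repair makes indels.

Will the editor cut my product again? Three bases inserted at the cut disrupt pairing next to the PAM, so I should not need a separate PAM mutation.

What would I order, then? Reading onward from the scaffold, I would use about 10 nucleotides templating homology to the PAM side of the break, the reverse complement of the stop codon, and a primer-binding site of about 12 nucleotides. I would keep the end protection and add no internal modification or extra motif. My one precaution would be to confirm that each stop lands in frame. I am moderately confident that this beats the bare template, and I expect around 10% exact reads at favourable targets, though probably not at all eight.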